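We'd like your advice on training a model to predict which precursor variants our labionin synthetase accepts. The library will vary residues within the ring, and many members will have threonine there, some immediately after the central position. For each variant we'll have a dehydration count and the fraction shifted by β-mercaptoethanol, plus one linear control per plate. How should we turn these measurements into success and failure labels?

Build the labels from structural evidence, or your model may learn that threonine prevents cyclization when it merely supplies another reactive site. Dehydrated threonine is dehydrobutyrine, which in at least one scaffold adds the thiol when it follows the central residue of a completed labionin. Its linear counterpart doesn't, so your plate control won't warn you. The behavior at other positions is unsettled, which means checking every variant that could contain it.

Start by marking those variants as unresolved, whatever their shifted fraction. A lack of shift doesn't exclude dehydrobutyrine. Run a duplicate plate with iodoacetamide and record +57.02 Da as free cysteine. Add MS/MS to see whether the ring region resists fragmentation. Then use LC-MS of derivatized hydrolysates to tell labionin from lanthionine plus dehydroalanine, as their dehydration counts are identical.

Don't borrow labels from matched alanine or serine variants. In the known scaffold, either replacement of that threonine yields lanthionine.

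Label confirmed labionin without free cysteine as success, and leave unresolved variants out of training.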